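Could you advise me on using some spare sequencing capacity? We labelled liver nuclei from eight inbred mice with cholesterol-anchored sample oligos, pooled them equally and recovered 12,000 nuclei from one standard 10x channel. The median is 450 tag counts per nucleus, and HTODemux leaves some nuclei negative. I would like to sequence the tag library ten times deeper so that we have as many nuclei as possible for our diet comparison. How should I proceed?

Hold the order, because with HTODemux those reads could leave you fewer usable nuclei. Beyond an optimal depth, it increasingly labels singlets as doublets, and that loss can outweigh the negatives you rescue. GMM-Demux shares the weakness. Most callers already work well from about 100 tag counts per cell.

1. Reassign your existing counts with CellBouncer's demux_tags or deMULTIplex2, which hold up better across depths. This is the most useful change, and it needs no sequencing.

2. Work out the doublet rate without the tags. At 0.8% per 1,000 recovered nuclei, your total rate D is about 9.6%. Tags expose only pairs from different mice, so expect D × (1 − Σp²), where p is each mouse's share. Eight equal shares give 8.4%.

3. Subsample the tag reads to 0.1%, 1%, 10%, 25% and 50%, three times each. Run HTODemux and the new caller on identical barcodes in every subsample and in the full data. Reads cannot add nuclei to droplets, so a doublet fraction climbing well past 8.4% signals miscalls.

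4. Inspect the new assignments for too few doublets and too many unassigned nuclei. Take particular care if you try hashSolo or hashedDrops with a lowered confidence threshold, since both can accept doublets as singlets. Default hashedDrops can instead leave good nuclei unassigned. Your inbred mice offer no genotype check, so the expected rate is your main reference.

5. Buy more reads only if the library is noisy and assignments are still improving as you approach full depth. If you do, repeat the subsampling afterwards, because stability at 450 counts does not guarantee stability at several thousand.

The evidence for this depth effect is narrow and comes from lipid tagging. It supplies no optimum for liver nuclei, so let your own curves decide.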